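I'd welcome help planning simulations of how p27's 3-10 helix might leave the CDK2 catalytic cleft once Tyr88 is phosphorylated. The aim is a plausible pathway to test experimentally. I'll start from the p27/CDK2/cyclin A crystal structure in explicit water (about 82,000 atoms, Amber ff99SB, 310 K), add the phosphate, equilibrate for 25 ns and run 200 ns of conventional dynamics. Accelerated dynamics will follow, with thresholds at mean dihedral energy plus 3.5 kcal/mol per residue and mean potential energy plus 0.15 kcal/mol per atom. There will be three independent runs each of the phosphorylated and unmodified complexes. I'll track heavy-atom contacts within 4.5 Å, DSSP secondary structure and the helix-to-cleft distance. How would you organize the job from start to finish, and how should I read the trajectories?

We first build matched systems, adding compatible dianionic phosphotyrosine parameters and rebalancing the ions. Because Tyr88 is buried, a badly placed phosphate could kick the helix out artificially. Minimization and gradual restraint release within our 25 ns should remove that strain.

We then take each system's mean energies from its 200 ns run. For roughly 620 residues, our thresholds sit about 2,200 kcal/mol above the dihedral mean and 12,300 above the total mean, with reasonable starting alpha values of about 440 and 12,300.

Could boosting itself eject or melt the helix? These are conventional settings, and the unmodified runs test that directly. We lower the boost if those also release it or the CDK2 and cyclin folds deteriorate.

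The plan suits a pathway hypothesis. We align on CDK2 and plot distance, contacts and DSSP together, expecting mostly local loosening in conventional dynamics, with exit likelier under acceleration. We call it release when distance stays increased, native contacts disappear and water enters the cleft. DSSP flicker alone is normal for a short 3-10 helix. We then look for an order of contact changes recurring specifically in phosphorylated runs, cluster the intermediates and choose their transient contacts for mutagenesis, without reading boosted times or raw populations as rates or equilibria.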